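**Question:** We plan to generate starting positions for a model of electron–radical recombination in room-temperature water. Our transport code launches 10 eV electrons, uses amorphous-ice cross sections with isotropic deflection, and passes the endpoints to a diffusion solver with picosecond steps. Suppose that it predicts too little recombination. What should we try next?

**Best answer:** Start with any input measured on a substitute for your material. Such numbers can carry the substitute's peculiarities into every later stage, where they look like faults in something else.

Here ice substitutes for liquid. For unknown reasons, its elastic values can randomize direction too slowly, especially below 20 eV. Electrons would then stop too far from their partners and escape too often, and you might blame sound reaction rates.

Labs differ on this, so test it. Rescaling the ice values won't fix all energies. Load liquid-derived elastic mean free paths with their matching angular distributions, then compare both versions with photoinjection distances below 2.5 eV and the radiolysis root-mean-square separation of 7–8 nm at 8–14 eV. If the liquid version still runs long around 5–15 eV, leave its elastic data alone, try transient anion capture, and report results with and without it.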